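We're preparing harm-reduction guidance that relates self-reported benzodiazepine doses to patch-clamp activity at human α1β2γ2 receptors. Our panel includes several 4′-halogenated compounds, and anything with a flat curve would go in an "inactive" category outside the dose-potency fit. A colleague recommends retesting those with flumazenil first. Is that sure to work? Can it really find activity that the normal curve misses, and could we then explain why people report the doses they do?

Yes, it finds activity that the normal curve misses. At your receptor, some 4′-halogenated benzodiazepines have little effect alone but take the current roughly 25–40% below baseline when flumazenil is there. This holds for a diazepam analogue and a triazolobenzodiazepine, and possibly others. Not every flat compound will respond: tofisopam, for example, stays flat either way. Nor will the retest explain doses, because it reveals neither a mechanism nor an effect in people.

Settle your categories before fitting anything, at a cost of one additional curve per compound.

First, set GABA near EC10, about 2 µM in this system, and demonstrate that flumazenil abolishes diazepam's potentiation.

Next comes the essential comparison. Take each candidate for your inactive category through 0.96–3000 nM, once alone and once in 3000 nM flumazenil, in no fewer than four independent experiments. Let each concentration reach the cells before GABA does, so it has time to act. Flumazenil belongs in both that pre-application and the main application. Express each arm relative to its matched vehicle runs, and ask whether the compound lowers the current from the level seen with GABA and flumazenil together.

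Where it does, take successive readings from the same cells with GABA only, with 3000 nM flumazenil added, and with 3000 nM compound added on top. Use wells receiving flumazenil without compound on the same schedule to correct for rundown. A third reading clearly beneath the first two goes beyond reversing flumazenil's own action. If the compound just takes back an increase from flumazenil, redo the test using an antagonist with no baseline effect.

Finally, fit dose against potency for the potentiators, and replace your inactive category with two others: "inhibition in the presence of flumazenil" and "no modulation detected under the test conditions". Publish both without dose equivalents, and tell readers that neither label means safe.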